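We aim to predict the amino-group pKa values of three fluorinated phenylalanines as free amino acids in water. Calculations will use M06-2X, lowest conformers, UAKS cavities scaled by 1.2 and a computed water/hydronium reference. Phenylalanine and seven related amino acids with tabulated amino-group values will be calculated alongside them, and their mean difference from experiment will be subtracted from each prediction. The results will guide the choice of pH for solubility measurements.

The solvent model will be standard IEF-PCM. With this cavity and reference, its tendency to overestimate amino acid pKa values by some two units matters when raw values are reported, and that is when D-PCM with escaped-charge compensation is called for. Here, eight measured compounds supply a fitted offset. That offset absorbs the common bias whatever its origin, and D-PCM has no lead once it is applied.

We will optimize all acids and conjugate bases, along with water and hydronium, using IEF-PCM and `6-31+G*`, then take IEF-PCM single points with `6-311++G**`. Targets and calibration compounds will share the same cavity, surface and thermal treatment.

Raw values will follow from pKa = ΔG/(RT ln 10) − 1.74, where ΔG refers to handing the proton to water. The offset will be the average of calculated minus measured pKa over the calibration set, and the scatter left after its removal will indicate the uncertainty. We will subtract that offset from the three IEF-PCM predictions and use the corrected values to select the working pH.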